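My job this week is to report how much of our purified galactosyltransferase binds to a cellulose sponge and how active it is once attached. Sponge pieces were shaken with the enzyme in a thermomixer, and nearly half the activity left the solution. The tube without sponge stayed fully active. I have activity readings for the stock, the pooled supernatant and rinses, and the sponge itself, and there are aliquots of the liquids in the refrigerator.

I need protein readings first. Shaking with sponge may have inactivated enzyme that is still dissolved, however stable the sponge-free tube was. Calling all that loss binding could roughly double my yield and halve my effectiveness.

I will check for precipitate, then measure total protein offered (P₀) and recovered in the pool (P₁), blanking with buffer shaken with sponge. My yield is (P₀ − P₁)/P₀. My effectiveness is the sponge's activity divided by the product of bound protein and starting specific activity. Clearly fewer units per milligram in the pool would reveal inactivation.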